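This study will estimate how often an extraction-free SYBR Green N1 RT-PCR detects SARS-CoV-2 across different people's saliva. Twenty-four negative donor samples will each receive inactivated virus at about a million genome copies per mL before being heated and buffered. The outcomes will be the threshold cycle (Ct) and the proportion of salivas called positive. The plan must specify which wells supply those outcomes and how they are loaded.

The primary analysis will use supernatant drawn after at least five minutes of settling. Routine mixing just before transfer raises Ct in such samples and converts some positives to negatives. As results vary among laboratories, a freshly mixed portion of every saliva will run beside its settled portion, in replicate on the same plate. Repeatably later or missing Cts with mixing, even for a minority of donors, will mark our assay as affected. Settling removes only some misses, so every remaining negative will stay in the denominator as a failed detection.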